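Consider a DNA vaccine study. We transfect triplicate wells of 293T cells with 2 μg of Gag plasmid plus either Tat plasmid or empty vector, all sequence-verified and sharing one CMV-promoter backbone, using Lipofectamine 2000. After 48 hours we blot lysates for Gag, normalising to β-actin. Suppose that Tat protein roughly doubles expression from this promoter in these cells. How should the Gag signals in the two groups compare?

We start with what differs between the wells. Both groups receive the same amount of Gag plasmid, and the empty vector supplies the same backbone as the Tat plasmid. The DNA load and any competition between CMV promoters for transcription factors are therefore approximately matched, leaving Tat as the relevant difference.

We might wonder whether the Tat plasmid will actually make protein, since without it the groups would look alike. For that to happen, the construct would need to be defective or fail to reach the cells making Gag. It is sequence-verified, however, and uses a promoter that is very active in 293T cells. These cells transfect readily with Lipofectamine 2000, and plasmids mixed into the same complexes largely enter the same cells. Tat should appear within the first day, well before we harvest at 48 hours. We have no good reason to expect an expression failure.

Because Gag is driven by the promoter that Tat stimulates, its production should roughly double for most of the period in which it accumulates. Tat also stimulates its own plasmid, but the stated twofold effect already describes the outcome, so we don't multiply it again. Some Gag may leave the cells as particles, but a similar fraction should do so in both groups. β-actin is expressed from its own cellular promoter and serves to correct for differences in loading.

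With exposures in the linear range, we should see Gag bands at the same molecular weight in both groups, stronger in the Tat wells, and similar β-actin bands throughout. Allowing for ordinary scatter among the triplicates, the normalised Gag signal should be about twice as high with Tat as with empty vector.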